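To measure the loss of parent-specific DNA methylation, analysts average sites within catalogued control regions. The listed boundaries can cut through the real region, however. Informative sites just outside are then thrown away, and the loss is understated even at a deeply sequenced locus.

To locate a mutation restoring pollen fertility in maize, geneticists may require it in all fertile descendants. But each cross also selects new restoring mutations elsewhere, and one plant carrying such a substitute disqualifies the right gene. Both methods enforce a requirement that the truth need not meet, and more sequencing cures neither.

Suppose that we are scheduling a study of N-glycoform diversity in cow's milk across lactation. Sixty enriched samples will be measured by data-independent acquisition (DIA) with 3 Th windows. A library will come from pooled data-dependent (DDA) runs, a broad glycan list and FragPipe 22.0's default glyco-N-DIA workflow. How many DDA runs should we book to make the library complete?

The question assumes that effort limits coverage, but a fixed eligibility test sits downstream. Repetition recovers things missed by chance, while things excluded by rule are excluded every time. The UniMod modification database corresponds to the region catalogue, and lacking an entry is as fatal as one exceptional maize plant. Library growth could level off and be mistaken for completeness. There is no boundary to nudge or tolerance to loosen here, so the list must be extended or bypassed.

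This workflow exports only glycans with UniMod identifiers, and no number of runs supplies the others. Plasma loses approaching half its identifications, while the figure for milk must be measured.

Book a small pilot first. For each composition, divide unique peptide-glycan pairs exported by pairs identified. Also search pilot DIA files directly in Byonic with MS1-derived precursors, the deepest approach for plasma. If compositions disappear at export, try a builder accepting arbitrary modification masses. That repair is untested, so verify that the missing glycans become quantifiable before booking further library runs.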